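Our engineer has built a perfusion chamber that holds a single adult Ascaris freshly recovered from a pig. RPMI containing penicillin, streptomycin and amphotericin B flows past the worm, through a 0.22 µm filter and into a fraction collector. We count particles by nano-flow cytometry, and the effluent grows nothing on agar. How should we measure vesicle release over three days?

Your worm comes straight from a gut, yet nothing in that reservoir reliably controls mycoplasma. It can cross the filter and register as vesicles while plates and endotoxin tests reveal nothing, so bacterial growth could resemble secretion.

Alongside your current drugs, use 10 µg/mL ciprofloxacin for washing before loading, then perfuse continuously with 5 µg/mL. Assay each day's effluent for mycoplasma, keep plating, and build the release curve only from days that pass both. This dosing has little validation, so compare contamination, motility and particle output in chambers with and without ciprofloxacin.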